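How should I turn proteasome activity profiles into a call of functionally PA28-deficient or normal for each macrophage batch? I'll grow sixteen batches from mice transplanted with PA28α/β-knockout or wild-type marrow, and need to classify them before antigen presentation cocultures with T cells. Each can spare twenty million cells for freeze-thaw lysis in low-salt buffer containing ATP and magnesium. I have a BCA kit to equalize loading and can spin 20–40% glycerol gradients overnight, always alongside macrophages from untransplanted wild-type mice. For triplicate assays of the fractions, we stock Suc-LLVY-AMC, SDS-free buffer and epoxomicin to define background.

The expected deficient profile has little epoxomicin-sensitive activity near the 20S region while retaining the faster-sedimenting 26S peak. A normal batch with fewer free cores could look the same, because BCA equalizes total protein rather than proteasomes. So could one whose PA28 detached overnight. Low salt favors that association, ATP and magnesium preserve 26S particles, and omitting SDS avoids artificial gate opening. The parallel wild-type sample would expose a general loss of activity, but not a difference in core abundance peculiar to one batch.

An apparently normal profile is also ambiguous. Suc-LLVY-AMC reports cleavage by the core, whatever opened its gate. Free 20S particles can lose latency during freezing, thawing and handling in low salt, and other activators, including PA200, remain in the knockout. These species can overlap PA28-bound cores on a gradient. Epoxomicin inhibits them all, so background subtraction cannot distinguish them. Surviving host cells could also supply real PA28 to a nominally knockout culture.

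The untransplanted reference does not resolve this, since its own peak might be largely independent of PA28 under these conditions. Triplicates would only measure that peak more precisely. Deficient batches could therefore match the reference and enter the cocultures labeled normal, although reports differ on how much losing a proteasome component changes Suc-LLVY-AMC cleavage. What is missing is evidence that removing PA28 changes this particular readout.

Before the sixteen batches are committed, run a pilot on about three independent cultures each from untransplanted knockout donors and wild-type mice. Subtract the epoxomicin background, sum activity across the 20S and PA28–20S fractions, and divide by the core content of those fractions, measured by immunoblotting a shared alpha subunit. If the genotypes separate well beyond preparation variability, fix the two ranges relative to the parallel wild type and call each batch deficient or normal accordingly, leaving intermediate values unclassified. If they overlap, drop the gradients and classify by PA28α/β immunoblot of whole lysates, describing the call as protein deficiency rather than measured loss of function.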